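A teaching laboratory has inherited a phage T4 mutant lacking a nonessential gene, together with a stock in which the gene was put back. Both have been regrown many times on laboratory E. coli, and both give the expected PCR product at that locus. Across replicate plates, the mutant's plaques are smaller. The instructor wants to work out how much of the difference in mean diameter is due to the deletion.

Each stock carries its target allele plus whatever passage and plaque picking have fixed, potentially a dozen or more protein-altering differences. Assuming effects add:

observed difference = deletion effect + unshared background effect + noise.

Replication shrinks only the noise, and local PCR cannot see the background. Isolating the deletion effect therefore requires testing the middle term. Sequence both assayed stocks completely, align them to one reference and compare their variants. If only the deletion differs, that term vanishes. Otherwise, rebuild the pair from one clone and resequence before crediting the deletion.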